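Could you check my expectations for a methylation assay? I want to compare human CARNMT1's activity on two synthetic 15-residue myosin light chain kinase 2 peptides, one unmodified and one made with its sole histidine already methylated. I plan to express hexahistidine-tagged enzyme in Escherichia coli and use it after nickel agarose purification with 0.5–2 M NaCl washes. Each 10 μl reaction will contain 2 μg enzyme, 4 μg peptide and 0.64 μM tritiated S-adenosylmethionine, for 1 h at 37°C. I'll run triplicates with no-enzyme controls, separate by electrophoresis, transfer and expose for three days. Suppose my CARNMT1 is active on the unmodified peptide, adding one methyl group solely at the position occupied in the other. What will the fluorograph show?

A bacterial methyltransferase could survive nickel purification, and your no-enzyme control would not expose it. However, it would have to persist through high-salt washes and appreciably methylate this particular human peptide, which is unlikely. Labelling at another residue would also appear on both peptides, so it would not mimic the histidine-dependent difference.

Your SAM is limiting, at 6.4 pmol against roughly 2 nmol of peptide, so well under 1% of the peptide can be labelled. That restricts conclusions about rates, but picomole incorporation of high-specific-activity tritium should be visible in three days, provided your gel and membrane retain small peptides.

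You should see a band at roughly 2 kDa with the unmodified peptide and enzyme, and little or nothing there with the premethylated peptide or either no-enzyme control. The existing methyl group is nonradioactive and occupies the only position your enzyme modifies, so that peptide cannot acquire label. Any band near 50 kDa in the enzyme-containing lanes would suggest automethylation and would not affect the comparison.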